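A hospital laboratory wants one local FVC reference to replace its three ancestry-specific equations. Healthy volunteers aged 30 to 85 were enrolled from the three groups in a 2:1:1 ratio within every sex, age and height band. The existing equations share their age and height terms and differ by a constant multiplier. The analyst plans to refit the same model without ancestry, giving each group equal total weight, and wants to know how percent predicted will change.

The answer follows from how each measurement enters the fit. For one sex, write a volunteer's volume as

log FVC = f(age, height) + c(g) + error,

where f is the shared curve and c(g) is the offset for group g.

Suppose a band contains n(g) volunteers from that group, each carrying weight w(g). The group's share of the band is

s(g) = w(g) × n(g) / Σ [w × n].

A model without ancestry follows the weighted mean in each band, so its target is

log P = f(age, height) + Σ [s(g) × c(g)].

If the shares change with age, the second term becomes part of the fitted age curve. One weight per group cannot remove that trend, and a smooth refit need not stay within the earlier predictions. This is the apparent, though unconfirmed, reason that GLI 2023 FVC exceeds the GLI 2012 European value after about 78 in women and 91 in men of average height, lowering percent predicted there.

Here, enrollment was 2:1:1 in every band. The second term is therefore constant, and the analyst can proceed as planned.

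1. Assign weights of 1, 2 and 2. The weighted counts are then equal, giving each group a third of every band.
2. Fit the model separately by sex. Apart from sampling noise, its prediction is the geometric mean of the three group predictions and lies within their range.
3. Convert results using new percent predicted = old percent predicted × old prediction / new prediction. This holds because the measured volume is unchanged.
4. Check the code by calculating 100 × [P(age) − P(age + 1)] / P(age). The old and new equations should give nearly identical relative declines.

The usual expectation holds. The group with the largest predicted volumes gains percent predicted, and the group with the smallest loses, each by an essentially constant factor across ages.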